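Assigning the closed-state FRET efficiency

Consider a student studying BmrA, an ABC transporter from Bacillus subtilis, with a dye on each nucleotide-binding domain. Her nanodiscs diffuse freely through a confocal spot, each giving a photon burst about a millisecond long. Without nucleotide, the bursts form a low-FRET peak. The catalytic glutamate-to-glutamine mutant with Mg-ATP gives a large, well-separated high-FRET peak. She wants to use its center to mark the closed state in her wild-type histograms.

The mutant is a suitable reference for this purpose. Difficulty arises when an experiment needs the same molecule to stay closed for a long time, as when tethered molecules are followed for minutes. Blocking hydrolysis does not necessarily prolong closure, because the domains can separate with ATP intact, and a mostly closed population may still reopen repeatedly.

Here, each molecule is seen for about a millisecond. Whether its closure lasts seconds or many minutes makes no difference to the efficiency of that burst. Locating a peak requires only enough closed molecules, and the large, distinct population supplies them. Dwell measurements and a second trapping method are therefore unnecessary.

The student should proceed in the ordinary way. She keeps Mg-ATP present and uses the same dyes, labeling sites, buffer and instrument settings for mutant and wild type. She corrects the bursts for background, donor leakage, direct acceptor excitation and the dyes' relative brightness and detection. She then fits the high-FRET peak separately from any residual open population and reports its center, with its uncertainty, as the closed-state efficiency.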